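Dear colleague,

A condition chosen for one candidate can handicap every other candidate that works best somewhere else.

In cell fusion assays, a peptide can restore a shortened receptor. On the intact receptor's schedule the rescue looks feeble, probably because the shortened form engages slowly. It does much better after a long incubation with peptide at its own holding temperature.

Likewise, lung cells made from stem cells seem less like real lung cells when both are grown with the supporting fibroblasts that the real ones need. Those fibroblasts erode the derived cells' identity. In both cases, the reference's conditions make the newcomer look deficient. Now to your plan.

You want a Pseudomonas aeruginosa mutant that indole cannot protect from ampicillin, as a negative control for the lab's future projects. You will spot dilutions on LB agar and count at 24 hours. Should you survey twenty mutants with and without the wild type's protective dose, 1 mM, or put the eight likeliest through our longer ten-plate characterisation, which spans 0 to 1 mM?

The survey judges altered strains at a setting picked for their parent, so any whose working range has moved will seem inert. Your wild type corresponds to the intact receptor, and 1 mM to its schedule. You could adopt a "nonresponder" that responds well in somebody's next experiment.

Take the eight. A mutation can move the protective indole concentration down or up, so titrate both compounds before deciding that a gene is required. Find an ampicillin dose that sharply inhibits each strain, then cross it and an antibiotic-free control with 0, 0.1, 0.25, 0.5 and 1 mM indole. Enclose each concentration separately, since the vapour protects too. For strains still unprotected, add 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses. Choose a control whose curve stays flat and whose protection returns on complementation.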